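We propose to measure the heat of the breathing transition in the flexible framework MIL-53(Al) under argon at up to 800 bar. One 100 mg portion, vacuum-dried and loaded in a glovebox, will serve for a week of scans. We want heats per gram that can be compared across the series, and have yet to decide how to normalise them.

Water uptake is the usual concern with this solid, but your dry loading covers that. My concern is that a substance meant only to supply the conditions is abundant and can get inside the sample. At such concentrations, minor interactions can govern the result. In neurons deprived of chloride, for instance, vesicles can seem unable to finish acidifying, probably because concentrated bath buffer is trapped within them. With less buffer, they finish.

Argon can likewise enter your pores. If it disables some crystals, later heats will read low and you may blame pressure. That is only a suspicion for MIL-53, but nitrogen changes the framework ZIF-4 lastingly within hours, well short of published collapse thresholds. Its transition moves by tens of kelvin and much of it goes inactive, partly as a dense polymorph.

Please expose fresh portions for, say, 3, 12, 24 and 48 hours, continuing until results level off. Treat each as a new material, comparing its ambient-pressure transition and diffraction phase fractions with fresh powder. Then report heats per total mass and per mass still transforming.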